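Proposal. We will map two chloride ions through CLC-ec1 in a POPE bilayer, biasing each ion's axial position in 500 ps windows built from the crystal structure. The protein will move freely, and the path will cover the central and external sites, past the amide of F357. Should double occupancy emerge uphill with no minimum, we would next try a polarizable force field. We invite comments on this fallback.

Review. The fallback assumes that everything left unbiased settles within each window. A coordinate that changes state only occasionally does not. Each window holds an accidental mixture of its states, and joining those windows yields a surface that may describe none of them. Overlap along the biased coordinates can look excellent throughout.

In this protein, χ1 of F357 is such a coordinate. Its preference shifts with occupancy, so the crystal start offers no protection. Left free for 500 ps, it can make double occupancy look about 5 kcal/mol uphill, and you would blame the force field for a failure of sampling.

The phenyl ring never touches chloride, but its rotamer controls the map because its backbone amide does. Please make the next step two maps, with χ1 restrained near −160° in one and −70° in the other. Keep the restraint identical across each map's windows and just stiff enough to stop flips, and run WHAM separately. Expect a doubly occupied minimum only near −160°, although that expectation rests on one force field. Then compute χ1 profiles with the sites empty, singly occupied and doubly occupied, using 10° windows at 20 kcal/mol/rad². Check that the rotamer which stabilizes two ions is in turn favored by them.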